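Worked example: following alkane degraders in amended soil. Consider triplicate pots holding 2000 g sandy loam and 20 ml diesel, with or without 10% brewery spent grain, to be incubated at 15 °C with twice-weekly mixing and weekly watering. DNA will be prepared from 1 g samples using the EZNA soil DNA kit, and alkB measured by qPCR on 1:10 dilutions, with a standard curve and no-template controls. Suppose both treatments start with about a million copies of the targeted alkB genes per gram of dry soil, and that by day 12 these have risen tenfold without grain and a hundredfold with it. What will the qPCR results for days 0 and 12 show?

I'll first check that the starting level is measurable. A million copies from a gram of soil, eluted in roughly 100 µL and diluted tenfold, gives about a thousand copies per microlitre at full recovery. Even with 20% recovery, I would have hundreds per reaction, comfortably within the usual qPCR range.

Could diesel spoil the extraction? Twenty millilitres in 2000 g is a little under 1% by mass, or about 8 mg per sample. Detergent lysis, inhibitor removal and column washes should cope with that, and both treatments receive the same dose. Faster degradation with grain might change recovery slightly, but erasing or creating the contrast would take a tenfold difference, which I find implausible at this loading.

I also wonder about inhibitors from the soil and decomposing grain, since these could affect the amended pots more. However, the kit is designed to remove humic material, and the tenfold dilution further weakens what remains. Hiding the treatment effect would require a selective delay of about 3.3 cycles. That is unlikely after both steps, and a second dilution or a spiked template would readily reveal it.

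I therefore expect similar day 0 results in both treatments, near 10^6 copies per gram of dry soil, or somewhat lower because extraction is incomplete. By day 12, I expect about 10^7 without grain and 10^8 with it, reduced by a similar recovery factor. At near-ideal efficiency, the curves will cross threshold about 3.3 and 6.6 cycles earlier than on day 0, showing roughly ten times more alkB in the amended soil.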